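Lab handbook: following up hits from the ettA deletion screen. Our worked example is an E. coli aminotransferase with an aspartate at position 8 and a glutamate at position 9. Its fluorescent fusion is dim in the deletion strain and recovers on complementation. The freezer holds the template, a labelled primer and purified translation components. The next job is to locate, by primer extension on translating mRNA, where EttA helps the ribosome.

The acidic pair lies early, where it may dislodge ribosomes and so leave no toeprint.

1. Make a second template encoding asparagine and glutamine there, to test motif dependence.
2. Translate both with buffer, active EttA or ATPase-deficient EttA-EQ2, using 5 µM protein. The mutant stays bound and can capture otherwise invisible complexes.
3. Expect a mutant start-codon band. Lower the dose if nothing else appears, so more ribosomes elongate.
4. Accept an internal mutant band only if the neutralised template's mutant lane lacks it, because EttA-EQ2 itself inhibits translation.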